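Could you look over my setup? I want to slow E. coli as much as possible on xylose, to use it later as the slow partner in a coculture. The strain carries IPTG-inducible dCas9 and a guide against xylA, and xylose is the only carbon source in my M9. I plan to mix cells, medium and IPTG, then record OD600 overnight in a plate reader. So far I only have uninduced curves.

Hold the IPTG until ln(OD) starts rising linearly on xylose. A head start can weaken this kind of knockdown, possibly because poorly repressed cells take over during lag. Waiting can nearly halve the minimum growth rate.

Existing XylA must still dilute out, so dose below one eighth of your uninduced plateau OD, both blank-corrected, leaving at least three doublings. Fit ln(blank-corrected OD) against time in short sliding windows and take the lowest post-induction slope before xylose runs out.

Support for this timing is narrow and comes from another species, so keep some wells induced at inoculation for comparison.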